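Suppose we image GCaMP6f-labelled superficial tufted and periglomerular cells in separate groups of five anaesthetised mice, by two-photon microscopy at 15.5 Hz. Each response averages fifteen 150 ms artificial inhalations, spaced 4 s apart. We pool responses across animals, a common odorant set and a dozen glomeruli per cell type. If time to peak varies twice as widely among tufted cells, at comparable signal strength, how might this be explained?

The two cell types are sampled from different glomeruli, and sensory input reaches its peak at different times depending on the glomerulus and odorant. Each pooled distribution therefore includes variation inherited from the nose. Could the tufted sample simply have caught a more varied set of inputs?

Twice the spread means about four times the variance. Even if input timing accounted for all the variation, two independent draws of a dozen glomeruli would differ that much only about 3% of the time, as a rough estimate assuming normally distributed timings. Both groups also receive the same odorants and the same artificial inhalation, and nothing suggests that their glomeruli were chosen differently. Input variation should thus contribute similarly to both, which would tend to dilute a difference between the cell types. Uneven sampling is an unlikely explanation, and comparable signal strength gives no reason to expect noisier peak estimates in tufted cells.

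The most reasonable reading is that superficial tufted cells respond to an inhalation with more diverse time courses. They combine sensory input with recurrent excitation within the glomerulus and inhibition from local interneurons, and they differ in their tendency to burst or sustain firing. A cell dominated by direct excitation that is quickly curtailed will peak early. One that is initially inhibited, or whose excitation builds, will peak later. Because GCaMP6f accumulates signal over successive spikes, differences in burst length also appear as differences in time to peak.

Periglomerular cells, by contrast, are small and have high input resistance, so the initial excitatory volley can readily drive a prompt, brief response that follows the input closely. The wider tufted distribution is therefore plausibly explained by a more varied balance of excitation, inhibition and intrinsic properties, although the imaging does not say how much each contributes.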